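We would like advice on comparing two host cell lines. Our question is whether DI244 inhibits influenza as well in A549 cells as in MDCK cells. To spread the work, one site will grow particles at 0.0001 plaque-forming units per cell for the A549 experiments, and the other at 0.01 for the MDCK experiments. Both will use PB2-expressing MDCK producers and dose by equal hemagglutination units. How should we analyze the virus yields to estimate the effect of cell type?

Your production multiplicity changes along with your cell line, and no analysis can separate the two. DI244 made at 0.0001 has a normal hemagglutination titer but much less DI RNA, and in the established culture assay it suppresses over tenfold less than material made at 0.01. A weak batch could make A549 cells look unresponsive, whatever their true behavior.

Make the candidate batches at 0.01 and harvest at peak plaque titer. Qualify them on ordinary MDCK cells, using 125 μL per million cells, a medium-only control and standard virus at multiplicity 0.01. Plaque the 24-hour supernatants on ordinary MDCK cells, and select the strongest suppressor regardless of its titer or RNA rank.

Send aliquots of that one batch to both sites, and have each test both lines in replicate. Keep the challenge low, since a multiplicity of 10 can flatten real differences. Within each line, subtract the log treated yield from the log medium-only yield. Report the difference between those log reductions as your estimate of the cell-type effect.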